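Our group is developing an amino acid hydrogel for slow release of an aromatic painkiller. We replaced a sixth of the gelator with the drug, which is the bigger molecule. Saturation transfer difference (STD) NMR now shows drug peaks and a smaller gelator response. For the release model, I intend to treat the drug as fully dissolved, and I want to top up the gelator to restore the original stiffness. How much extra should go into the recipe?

Your signals come from molecules that become saturated in fibres and then escape into solution. Gelator STD therefore drops if escape slows or the dissolved pool expands. Fibres are not limited to a set number of sites, so even a big, exchanging drug may co-assemble with them. You may need no extra gelator, and some drug may be solid.

1. Make a drug-free control at the loaded gel's gelator concentration, since your substitution also diluted it.

2. Wait for stable intensities, then record fully relaxed proton spectra against a coaxial standard. For both compounds, solid fraction = 1 − visible concentration/total concentration.

3. Run carbon-13 cross-polarisation magic angle spinning (CP/MAS) on wet gel, as drying precipitates drug. Broad drug peaks suggest incorporation. Sharp peaks matching pure drug, plus extra powder diffraction reflections, indicate separate crystals.

4. Saturate where only the network resonates, for example 0 ppm with a 40 ppm reference, for 0.25–6 seconds. Calculate STD = (I₀ − Isat)/I₀, fit STD(t) = STDmax[1 − exp(−kt)] and compare STDmax × k to limit relaxation and rebinding bias.

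5. Read the results together. Drug STD with broad CP/MAS peaks supports co-assembly, and stiffening is plausible if solid gelator also rises. Weak STD alone suggests surface contact, possibly with unchanged stiffness. Neither signal, with more dissolved gelator, predicts softening. In that case, follow gelation kinetics for hindered nucleation or growth.

6. Check proton T₁ values while warming. Incorporated, exchanging drug should track the gelator, with similar values across its protons that diverge on melting. Free drug behaves as in solution throughout. Strong negative drug–gelator nuclear Overhauser effects also support association.

7. Measure storage moduli, including the original recipe's, regarding differences around 10% as possible noise. This matters because the approach rests on one crystalline gelator, and slowed exchange is an inference.

Add gelator only if the modulus falls short, increasing it stepwise and remeasuring. Give your model the dissolved drug concentration from step 2, since STD misses drug that exchanges too slowly.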